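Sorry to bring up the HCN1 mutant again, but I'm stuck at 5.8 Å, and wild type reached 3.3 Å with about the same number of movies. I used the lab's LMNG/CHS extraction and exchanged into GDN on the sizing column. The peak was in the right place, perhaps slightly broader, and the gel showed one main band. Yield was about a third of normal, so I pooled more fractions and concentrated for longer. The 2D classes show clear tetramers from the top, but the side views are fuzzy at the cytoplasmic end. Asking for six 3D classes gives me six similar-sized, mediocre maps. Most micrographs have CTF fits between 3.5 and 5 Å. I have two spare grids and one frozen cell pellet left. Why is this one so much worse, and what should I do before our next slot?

My best bet is that the mutant is less stable, and wider pooling plus longer concentration put damaged channels on the grid. The low yield and broader peak both fit. Next is real mobility of the C-linker and CNBD caused by the mutation, followed by thick ice or too few side views. Six equally mediocre classes usually mean that classification lacked signal.

Start with the existing data. Compare CTF fits and orientations with wild type, keep micrographs better than about 4 Å, and run non-uniform refinement followed by local refinement of the membrane region in C4. A sharp core points to mobile cytoplasmic domains, so follow with symmetry expansion and focused classification. A core that stays poor suggests damage or ice. If wild type also stalls with matched particle numbers and CTF quality, blame imaging.

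Screen the spare grids for thinner ice. Then use a small chip of the pellet for fluorescence SEC, if tagged, comparing stability with and without cAMP. Purify the rest in one day, keep only the peak center, and concentrate briefly, accepting a smaller volume. Around 1 mM cAMP may steady the CNBD, though you would need a matching wild-type comparison. If the protein is too dilute, try graphene oxide grids.

Collect only if screening shows crisp transmembrane side views. Otherwise postpone, and start more cells now either way.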